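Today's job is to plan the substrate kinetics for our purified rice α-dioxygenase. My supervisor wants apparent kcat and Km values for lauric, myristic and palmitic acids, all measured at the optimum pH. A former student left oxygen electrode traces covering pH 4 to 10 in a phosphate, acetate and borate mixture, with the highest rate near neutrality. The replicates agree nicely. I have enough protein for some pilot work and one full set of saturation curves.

Every constant I report will depend on the assay buffer, so I need to settle that first. Phosphate can strongly suppress α-dioxygenases, and it was present in all those traces. My turnover numbers could come out severalfold too low. Even the optimum is doubtful, since inhibition can shift with protonation. Neither tight replicates nor normalization would protect me from that.

First I will make three separate 0.2 M stocks. Per 100 mL, they need 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. I will adjust the first two with HCl and the third with NaOH, all at 25 °C, and dilute them to 0.1 M in the chamber.

Next comes a reference rate in Tris at pH 7, with 2 mM myristic acid and 1% (v/v) Triton X-100. The detergent raises measured activity considerably, so it stays constant.

Then I will collect initial rates across the range, running both Tris and glycine at pH 9. I will check pH before and after each run, especially in the weakly buffered acetate at 6 and Tris at 7. Neither is dependable at 6.5.

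To test the old mixture, I will add increasing amounts to the reference assay at matched pH and ionic strength. A progressive fall beyond replicate scatter rules it out. HEPES, MOPS and PIPES are also suspect, so they would need the same test. The evidence covers only a few enzymes and the mechanism is unknown, which makes my own comparison the deciding one.

Finally, each buffer gets its own line on the plot, with any jump left visible. A narrow peak needs confirming in a second buffer, and low rates in acid may partly reflect undissolved substrate. Only then will I spend protein on saturation curves.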